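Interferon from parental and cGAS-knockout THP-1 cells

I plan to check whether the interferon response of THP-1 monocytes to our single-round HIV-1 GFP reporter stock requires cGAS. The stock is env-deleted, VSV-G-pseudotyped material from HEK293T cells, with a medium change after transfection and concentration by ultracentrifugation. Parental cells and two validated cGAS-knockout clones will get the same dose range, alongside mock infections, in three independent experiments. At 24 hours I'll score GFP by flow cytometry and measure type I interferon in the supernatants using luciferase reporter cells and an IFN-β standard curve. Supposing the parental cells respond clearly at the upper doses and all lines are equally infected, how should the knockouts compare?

VSV-G delivers the core into the cytoplasm, where reverse transcription makes DNA that cGAS can detect, inducing interferon through STING and IRF3. VSV-G preparations also contain vesicles that can stimulate TLR9, which would bypass cGAS. That route, however, depends on the specialised TLR9 and IRF7 signalling of plasmacytoid dendritic cells. THP-1 cells make little interferon this way, so it is unlikely to contribute.

Both knockout clones should therefore stay at or near mock levels, including at the upper doses where parental cells respond clearly. With equal GFP percentages, that loss in two clones across three experiments would show that the interferon response to your stock requires cGAS.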